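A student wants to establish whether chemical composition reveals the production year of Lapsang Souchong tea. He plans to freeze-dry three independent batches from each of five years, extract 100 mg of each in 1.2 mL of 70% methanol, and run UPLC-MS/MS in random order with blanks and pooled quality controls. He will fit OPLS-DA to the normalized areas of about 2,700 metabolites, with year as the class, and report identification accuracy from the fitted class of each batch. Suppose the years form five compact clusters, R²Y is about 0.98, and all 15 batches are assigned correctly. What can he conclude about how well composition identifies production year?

I first ask what this model would do if year had no effect. Fifteen centred samples span at most 14 dimensions, and 2,700 metabolites give ample freedom to separate almost any grouping of them. OPLS-DA is told the years and searches for directions that separate them, so with enough components I would expect shuffled labels also to give compact clusters, a high R²Y and perfect assignments. Overfitting is therefore large enough to explain the entire result.

Do his precautions help? Random run order, blanks and pooled controls guard against drift and contamination, but every batch is still being classified by a model that was given its answer.

So he can conclude only that the model fits these 15 batches. Composition may well reflect year, but his 100% is not an estimate of identification accuracy. I would have him hold out whole batches, repeating scaling, feature selection and component choice within each training fold, and compare the resulting accuracy with the same procedure on permuted labels, where chance is roughly 20%. With three batches per year that estimate will be coarse, so a convincing claim needs a fixed model tested on new batches from those years.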